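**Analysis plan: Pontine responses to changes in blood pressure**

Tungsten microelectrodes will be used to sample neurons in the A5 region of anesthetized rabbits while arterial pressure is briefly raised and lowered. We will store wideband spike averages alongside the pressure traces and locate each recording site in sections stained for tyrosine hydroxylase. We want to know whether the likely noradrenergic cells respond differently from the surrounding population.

Selection will rest on relative trough delay, because ordinary spikes can be equally wide and noradrenergic ones may be unnotched. On peak-up averages filtered at 0.3–3 kHz, we will compute D3/D2, where D3 spans onset to trough and D2 spans onset to the zero crossing after the peak. Values beyond roughly 1.7 will nominate candidates, which must also lie among stained neurons.

This tentative boundary comes from rat A7 and glass electrodes. Before examining pressure responses, we will reset it to the gap in our ratio distribution, making no division if none exists.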